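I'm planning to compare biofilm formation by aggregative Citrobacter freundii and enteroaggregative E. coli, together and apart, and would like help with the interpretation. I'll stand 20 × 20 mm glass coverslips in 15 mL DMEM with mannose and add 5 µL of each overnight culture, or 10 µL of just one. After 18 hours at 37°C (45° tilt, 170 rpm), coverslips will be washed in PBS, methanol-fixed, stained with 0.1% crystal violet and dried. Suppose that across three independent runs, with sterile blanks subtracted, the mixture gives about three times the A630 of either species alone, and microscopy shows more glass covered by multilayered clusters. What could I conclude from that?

Your inocula make this a fair comparison, since every culture receives 10 µL in total. If the species behaved independently while sharing the medium, you would expect the mixture to fall roughly between the single-species values. Even if each built its full biofilm from half the inoculum, their sum would be only about twice either alone, so threefold exceeds simple addition.

With two aggregative strains, I did wonder whether mixed clumps might just sink onto the tilted glass. Loose sediment would have to supply at least a third of the mixed signal to erase the excess over addition. That is unlikely after shaking at 170 rpm and washing before fixation. Clumps that stay attached through both are reasonably counted as biofilm, and the wider, multilayered coverage fits that reading.

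Crystal violet also stains matrix and dead cells, so greater dye uptake per cell could raise the absorbance. However, your microscopy independently shows more attached material, so staining alone is a poor explanation. It just means that three times the A630 need not be three times the viable count.

You could conclude that these two strains together form synergistically more biofilm on glass under these conditions, with about three times the stainable biomass of either alone. Because mannose is present, the effect is unlikely to depend on type 1 fimbriae. The result doesn't yet tell you which species supplies the extra biomass, or whether it arises through coaggregation, better growth or more matrix.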